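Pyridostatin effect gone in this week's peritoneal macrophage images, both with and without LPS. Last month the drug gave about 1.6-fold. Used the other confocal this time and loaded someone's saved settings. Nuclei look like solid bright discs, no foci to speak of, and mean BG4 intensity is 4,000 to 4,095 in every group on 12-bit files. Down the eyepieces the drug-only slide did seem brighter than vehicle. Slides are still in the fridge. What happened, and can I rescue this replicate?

The borrowed settings almost certainly saturated the detector. A 12-bit image tops out at 4,095, so both the foci and any drug effect were clipped. Those files can't be quantified, but the slides should be fine to reimage.

Do that soon, setting up on the brightest pyridostatin slide with the saturation indicator on. Lower the laser power and gain until foci are distinct and peak around 3,000, then check the other slides and keep the settings identical throughout. Choose fresh fields, since the old ones may be bleached, and include your no-BG4 control if you have one.

Compare with last month using background-subtracted fold change over vehicle, because raw intensities won't transfer between microscopes. If nuclei still look featureless, check that the pinhole is near one Airy unit, or return to the original confocal.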